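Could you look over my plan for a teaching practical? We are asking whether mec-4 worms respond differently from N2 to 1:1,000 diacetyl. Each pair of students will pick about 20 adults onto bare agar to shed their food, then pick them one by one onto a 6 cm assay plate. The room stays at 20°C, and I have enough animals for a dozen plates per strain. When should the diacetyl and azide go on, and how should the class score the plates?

Most people would spot the odorant, solvent and azide at the start and count an hour later, and that is what I would do here.

The schedule needs changing when mec-4 worms are washed. They then clump for roughly 15 minutes, giving N2 a head start on the fresh gradient, so you would hold back the odorant until both strains had spread out. Your students are moving the animals with a pick, so the wash that causes this delay never happens.

Put 1 µL of diluted diacetyl on one side and 1 µL of solvent opposite, with 1 µL of 1 M sodium azide at each spot. Keep transfer times similar for both strains. After an hour, count paralyzed worms in equal areas around the spots and calculate (odor − control) / (odor + control). Have students note the fraction trapped, and include solvent-only plates, which should average near zero.

Your main limitation is noise. With only 20 worms, a few animals can swing the index, so draw conclusions from the whole class's plates.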